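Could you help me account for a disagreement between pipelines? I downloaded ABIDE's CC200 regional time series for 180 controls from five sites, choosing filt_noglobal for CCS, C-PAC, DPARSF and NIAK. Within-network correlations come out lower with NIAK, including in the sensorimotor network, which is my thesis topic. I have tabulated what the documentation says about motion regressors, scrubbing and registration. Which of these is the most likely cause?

The detail that stands out is NIAK paired with filt_noglobal. In ABIDE, NIAK's "filtered" series equal its unfiltered ones, whereas the other three pipelines really are band-passed. Your comparison probably includes a filtering difference that appears nowhere in your table, so settle that before ranking anything.

1. Download nofilt_noglobal for the same people, atlas and pipelines. For each person and pipeline, calculate max|filtered − unfiltered| over all regions and time points. Zero means the option did nothing.

2. Plot power spectra using each site's repetition time. A working 0.01–0.1 Hz filter strongly attenuates power above 0.1 Hz, which tells you whether identical files are both filtered or both unfiltered. The low end is a poor guide because drift removal also suppresses it.

3. Match the pipelines by using verified unfiltered series throughout, or by passing all of those through one filter of your own.

4. Convert correlations with z = arctanh(r). For each person and network, subtract NIAK's mean from each other pipeline's mean, before and after matching. The change in that gap estimates the mismatch's contribution.

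5. Keeping CC200 fixed, subtract mean between-network correlation from mean within-network correlation. If NIAK's contrast is near zero, check region ordering and alignment before interpreting it.

As a rough guide, expect filtering to move z by a few hundredths, with sensorimotor connections toward the upper end. That expectation rests on one release, so use your own estimate. A missing filter could explain much of a modest gap, but a large one will probably survive matching.

In your thesis, report the verified mismatch first, followed by its contribution and the remainder. Motion regression, scrubbing, slice timing, smoothing and registration stay untested explanations until you vary them individually. Confine the claim to these files, since it does not show that NIAK always skips filtering.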